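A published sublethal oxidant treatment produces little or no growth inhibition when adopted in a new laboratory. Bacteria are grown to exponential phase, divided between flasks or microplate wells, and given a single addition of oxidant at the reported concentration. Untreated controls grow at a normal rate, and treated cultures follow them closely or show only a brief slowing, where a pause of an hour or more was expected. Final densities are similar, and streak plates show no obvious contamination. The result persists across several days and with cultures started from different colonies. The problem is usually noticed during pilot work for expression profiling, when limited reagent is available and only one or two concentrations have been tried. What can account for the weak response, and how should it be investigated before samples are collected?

Most likely, the cells receive less active oxidant than they did in the published work. Consistent results across days and colonies suggest a systematic difference, with four main candidates.

1. The stock is weak. Measure it immediately before use, by absorbance at 240 nm for peroxide, at 292 nm in alkali for hypochlorite, or by TNB assay for HOSCN. Replace it if low.
2. The medium differs. Thiols, pyruvate and rich broth components quench various oxidants, but defined medium does not guarantee a stronger effect. With HOSCN specifically, S. aureus can be less sensitive in RPMI than in LB, for unclear reasons. Match the published recipe, or test it alongside yours with one oxidant batch.
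3. There are too many cells. OD readings differ between instruments, especially plate readers, and dense cultures clear oxidant quickly. Check CFU and dose at a lower density.
4. The cells are more tolerant. Match the strain, preculture, vessel and aeration.

To separate these cheaply, assay the stock, then measure oxidant remaining in buffer, sterile medium and culture after 1, 10 and 30 minutes, using a suitable colorimetric assay with matched blanks. Loss in sterile medium indicates quenching, loss only with cells indicates clearance, and persistence without inhibition suggests tolerance.

Next, test 0.5 to 8 times the published dose in small volumes, reading OD every 10 minutes. Choose the lowest dose giving the expected pause without reducing CFU, even if it differs from the published one. Before collecting samples, confirm it in the final vessel and check one responsive gene by RT-qPCR.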